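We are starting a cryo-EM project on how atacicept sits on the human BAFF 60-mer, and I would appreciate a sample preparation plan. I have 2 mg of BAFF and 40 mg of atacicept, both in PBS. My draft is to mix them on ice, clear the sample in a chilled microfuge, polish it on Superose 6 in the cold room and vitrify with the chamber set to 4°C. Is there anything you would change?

Change the temperature above all. On ice, almost the entire complex comes out of solution, and your clearing spin would remove it. Do not take the deposit for an irreversible network, because at room temperature it disperses into complete 60-mers covered in receptor.

1. Exchange both stocks into 20 mM HEPES pH 8.2, 130 mM NaCl. Performance in PBS and on Superose 6 has not been established.
2. Calculate atacicept mass as BAFF mass × 2.5 × (atacicept dimer molecular weight / BAFF subunit molecular weight). Your 2 mg calls for 20–22 mg, in about 0.7 ml altogether.
3. Put a drop of the mixture on ice, then return it to the bench. Continue if the turbidity disappears. If it remains, turn to dilution, a larger receptor excess or a monovalent binder.
4. Chill the rest for one hour and give it a short spin at 4°C. The pellet is your product. Hold on to the liquid until you have checked it for BAFF.
5. Redissolve the pellet in the HEPES buffer at room temperature, and use an unchilled centrifuge if it needs clearing.
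6. Inject onto a 24 ml Superdex 200 Increase at 0.6 ml/min, with column, buffer and collector all at room temperature. Take the peak preceding free atacicept and leave those tubes on the bench.
7. Verify both proteins by SDS-PAGE, then screen at about 20 µg/ml with 2% uranyl formate. Single complexes and aggregates can both elute near the void, so look for separate particles about 340 Å wide, against about 220 Å for a BAFF-only control.

You could also omit the chilling entirely, at the cost of loading more free receptor.

For vitrification, start with the chamber at room temperature so that the sample does not cool before plunging. Experience with this preparation is limited and comes from negative stain, so screen a few frozen grids before booking a long collection.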